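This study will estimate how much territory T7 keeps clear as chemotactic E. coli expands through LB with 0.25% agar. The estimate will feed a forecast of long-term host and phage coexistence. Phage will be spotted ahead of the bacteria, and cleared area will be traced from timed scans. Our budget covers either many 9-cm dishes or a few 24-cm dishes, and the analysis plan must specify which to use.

We will use the 24-cm dishes. The widening lysis sector is typically transient in this system: its flanks rejoin, and a narrow infection travels on with the front. Closure can take about 30 hours, so extrapolating from small dishes can overstate clearing however many replicates we run.

Each dish will hold 200 ml, with 1 μl of host near a corner and 1 μl of phage 2 cm ahead. Doses will span a few to at least 10,000 plaque-forming units, alongside a phage-free control. We will overlay mineral oil after 1 hour and scan at 300 dpi every 10 minutes for 48 hours.

The primary outcome will be gap width against distance traveled. The forecast model will use sequential infection stages, chemotactic infected cells, separate nutrient and attractant, and nutrient-dependent lysis.

A gap that keeps widening will count as divergence over that distance only. A trail that ends will prompt further doses and resistance tests. Where a persistent trail has phage at its tip, we will treat the sector as transient and base the forecast on the trail.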